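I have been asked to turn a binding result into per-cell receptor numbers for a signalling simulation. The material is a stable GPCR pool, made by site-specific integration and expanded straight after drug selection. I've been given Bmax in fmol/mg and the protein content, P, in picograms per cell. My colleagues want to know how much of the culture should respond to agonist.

I can't assume these behave like a clone. Resistant cells sharing one locus may, for some receptors, range from undetectable to very high expression, so a tight curve could overcount responders. All I know is the average, M = 0.602 × Bmax × P. I'll request single-cell staining against parental cells. While waiting, I'll compare narrow and broad guesses: negative fractions f of 0, 0.25 and 0.5, with expressers averaging M/(1 − f) at CVs of 0.35 to 1.5. If the conclusions disagree, my answer waits for the staining.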